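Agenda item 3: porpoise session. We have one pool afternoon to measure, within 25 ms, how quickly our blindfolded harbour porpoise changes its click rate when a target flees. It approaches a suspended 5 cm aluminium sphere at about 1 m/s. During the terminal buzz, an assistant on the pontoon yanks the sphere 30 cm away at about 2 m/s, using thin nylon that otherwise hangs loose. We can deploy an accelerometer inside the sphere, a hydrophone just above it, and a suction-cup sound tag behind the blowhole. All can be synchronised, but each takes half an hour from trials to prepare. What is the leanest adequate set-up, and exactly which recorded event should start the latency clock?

A latency needs a stimulus time and a response time on a common clock. Instrumenting the target is the conventional solution when a recording from the animal contains no trace of the stimulus. Here, however, the stimulus is a changing echo, and a tag behind the blowhole can record both outgoing clicks and their returns. Buzz clicks are weak, but a 5 cm metal sphere at close range is a favourable reflector.

The first requirement is adequate sampling. Buzz clicks arrive roughly every 2 to 3 ms, giving about ten range measurements within the 25 ms tolerance. Sound travel over half a metre adds only about 0.3 ms each way.

The second is a recognisable onset. For a pull directly away, range changes from closing at 1 m/s to opening at 1 m/s. After 10 ms at full speed, the sphere is 2 cm from its predicted position, shifting the echo by about 27 microseconds. Aligning successive echoes on their outgoing clicks should therefore reveal a corner that can be located to roughly 10 ms. The porpoise's own smooth approach is unlikely to imitate it.

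The loose line makes the assistant's movement a poor time zero, since taking up slack adds a variable delay. Echo timing excludes that delay, and the line snapping taut should sharpen the onset. Thin nylon reflects little compared with the sphere, making it an unlikely advance cue. The accelerometer would add unneeded precision, and the hydrophone would largely duplicate the click record, together costing an hour of trials.

Deploy only the sound tag. Start the clock at the first sphere echo whose delay departs from the preceding approach trend, located by tracing the receding echo track back to its corner. Stop it at the first sustained change in inter-click interval on the same recording. This is very likely to meet the 25 ms requirement.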